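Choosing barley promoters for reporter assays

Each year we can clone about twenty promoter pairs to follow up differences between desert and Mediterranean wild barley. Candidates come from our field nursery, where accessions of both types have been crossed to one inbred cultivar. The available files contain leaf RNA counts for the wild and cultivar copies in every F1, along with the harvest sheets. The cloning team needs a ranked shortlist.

Rank promoters only from interleaved harvests, after adjusting for sampling order.

1. Plot barley type against harvest order. If one type was finished before the other began, mark the comparison confounded and collect again, alternating types, before ordering primers. Without overlap, a model cannot reliably separate type from timing.

2. Where types overlap, fit log2(wild/cultivar) = type + block + team + a cubic of order within team, weighting by precision. Use a simpler curve for small harvests. Order belongs here because two alleles in one cell can follow light or temperature differently.

3. Tally the genes associated with order and with type. Under two hours of fieldwork can produce hundreds of order effects, enough to crowd a shortlist. Their extent in barley is uncertain, and this tally is our check.

4. Rank on the adjusted type effect, showing the unadjusted estimate beside it. A candidate that vanishes on adjustment may reflect only the harvest schedule and waste a construct.

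5. Describe the selections as candidates for cis divergence in nursery leaves, because these data cannot establish desert adaptation.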